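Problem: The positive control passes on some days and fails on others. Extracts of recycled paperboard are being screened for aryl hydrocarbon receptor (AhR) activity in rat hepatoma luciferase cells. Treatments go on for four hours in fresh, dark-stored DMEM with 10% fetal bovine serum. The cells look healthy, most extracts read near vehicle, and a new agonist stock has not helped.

Likely cause: The medium is activating AhR. Despite dark storage, DMEM can give a signal a couple of hundred times that of phosphate-buffered saline (PBS). Bovine serum suppresses it modestly on some days and almost completely on others. New agonist cannot repair a shifting denominator, and the negative extracts may be active.

Check: The effect's size is known from only a few carcinoma lines. On several days, read vehicle in your medium, PBS and pure adult human serum, with and without 10 µM CH-223191. You want a low, steady baseline that this antagonist hardly changes.

Fix: Aspirate the medium, rinse gently, and add 100 µL of treatment in warm calcium- and magnesium-free PBS per well. Keep solvent equal, use triplicates, and include antagonist wells. After four hours at 37°C, make sure the cells remain attached, then lyse. Divide by the mean PBS vehicle signal and check viability on a parallel plate.

Before reporting: Retest key extracts in the human serum and name the fluid beside each result, because the strongest extract in one may trail in the other.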